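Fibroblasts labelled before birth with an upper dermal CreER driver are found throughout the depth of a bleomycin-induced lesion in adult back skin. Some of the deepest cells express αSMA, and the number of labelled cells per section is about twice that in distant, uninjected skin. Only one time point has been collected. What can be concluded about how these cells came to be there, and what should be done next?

You can conclude that cells labelled before birth, or their descendants, contribute to the lesion, and that some have probably become myofibroblasts. You cannot yet say that they migrated or divided. The main explanations, which can coexist, are:

1. They were already deep. Upper lineage cells surround follicles, and if your driver is Lrig1-CreER, efficient induction also labels reticular fibroblasts and occasional cells in the fat of uninjured adult skin. Dermal sheath and arrector pili cells also normally express αSMA.
2. They proliferated and spread downwards. However, a dermis twice as thick gives twice the cells per section at the same density, so this need not be selective expansion.
3. They migrated, or were displaced as matrix accumulated and fat was lost.
4. They were newly labelled through tamoxifen-independent recombination during injury.

Start with the sections you have. Map labelled cells by relative depth and distance from follicles in lesional and distant skin, counting per millimetre of skin length and as a fraction of all fibroblasts. Use PDGFRα, desmin, CD31 and morphology to separate fibroblasts from muscle and vessel walls. Plentiful deep cells in distant skin would make local expansion a sufficient explanation.

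Next, collect skin before bleomycin and at about days 3, 7, 14 and 28, with four to six mice per point. Include site-matched saline injections in identically induced mice, and bleomycin-treated Cre-positive mice that never received tamoxifen. Give EdU at 50 mg/kg a few hours before collection to locate division, or continuously in a separate cohort to capture it cumulatively.

Early EdU uptake in existing deep cells favours local expansion, whereas deep accumulation of cells that remain EdU-negative under continuous labelling favours movement. If this is ambiguous, use sparse Confetti labelling to see whether clones span the layers. Demonstrating active migration ultimately needs repeated intravital imaging.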